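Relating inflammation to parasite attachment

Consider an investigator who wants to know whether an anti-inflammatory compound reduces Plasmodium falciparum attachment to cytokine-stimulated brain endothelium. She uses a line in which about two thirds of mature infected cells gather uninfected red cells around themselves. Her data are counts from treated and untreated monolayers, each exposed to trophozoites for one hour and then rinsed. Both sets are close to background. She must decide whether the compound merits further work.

A treatment effect cannot be measured when untreated wells show no binding. Here the baseline may be falsely low, because the red cell clusters, called rosettes, probably cover the adhesive surface. Removing the partners does not solve this, since purified mature infected cells clump together. Sheared rosettes reassemble at once, and heparin can inhibit adhesion itself.

Two changes matter most. Parasites are introduced as unpurified rings, which reach the monolayer before expressing the adhesin PfEMP1. Unbound cells are later removed by gravity, because the attachments may not survive rinsing.

Endothelium is plated on fibronectin-coated eight-well slides at least 48 hours beforehand and grown beyond 70% confluence. Rosetting, scored during the previous parasite cycle, should be at least 60%. Synchronized rings are adjusted to 5% parasitemia and 1% hematocrit in endothelial medium without heparin, and 500 µL is added per well. Coculture continues overnight at 37°C in 5% CO₂ until pigmented trophozoites develop. Smears must confirm normal maturation under every treatment, since delayed growth could mimic reduced adhesion.

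The chambers are then detached, and the slide rests upside down on small supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. It is fixed in 2% glutaraldehyde for one hour and stained with Giemsa. Few rosettes survive fixation. At least ten preassigned fields are counted, with more if clustering makes the estimate unstable.

Binding density equals total bound infected cells divided by total area in mm². Once untreated binding clearly exceeds background, fractional inhibition is 1 − (treated density ÷ untreated density).

The evidence rests largely on one line, and laboratories differ in their findings. Investigators should verify the approach by running their line and binding and nonbinding nonrosetting controls from both stages with identical washes. Immunostaining for the rosetting variant excludes binding by a nonrosetting minority. Even clear inhibition does not establish an effect on sequestration in vivo.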